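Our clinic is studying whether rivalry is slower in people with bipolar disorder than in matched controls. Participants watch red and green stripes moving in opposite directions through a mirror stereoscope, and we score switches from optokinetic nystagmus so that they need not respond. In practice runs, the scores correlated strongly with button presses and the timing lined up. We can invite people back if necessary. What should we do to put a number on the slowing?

Invite people back for a calibration session, because a simple comparison of means will probably understate any slowing. Suppose a detector catches 80% of switches and invents two per minute. True rates of 6 and 18 would read as 6.8 and 16.4, although the correlation could be perfect.

First, collect button-reported rivalry and a replay in which the stripes physically reverse. Include slow and fast switchers among both patients and controls. A reference switch is a passage from fully red to fully green or the reverse, placed at the midpoint of any mixture.

Second, and most importantly, regress the nystagmus rate M on the reference rate T, and draw the identity line for comparison. In M = hT + f, h estimates the proportion caught and f the false detections per minute. Confirm the slope with replay, where unreliable pressing cannot flatten it.

Third, cross-check those estimates by matching single events in a roughly 1.5-second window around the typical lag, discounting coincidences. Look at whether brief percepts are missed disproportionately. If they are not, lighter smoothing may achieve nothing.

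Fourth, compare the groups on h, f, blinking and lost samples. If the faster group also generates more false detections, the raw gap could instead be too large.

Fifth, make the correction. With unequal errors, use each group's own coefficients in T = (M − f)/h. With common errors, divide the difference in means by h, and subtract f from both means before taking their ratio.

Sixth, resample participants, repeating the fit and comparison each time, to obtain intervals. Check that corrected rates sit along the identity line in data you kept out of the fit.

Publish both versions of the result. This pattern has been documented only narrowly, the model is one interpretation, and your coefficients may change during passive viewing. If calibration proves impossible and data quality is comparable, say that the true slowing is probably larger by an unknown amount.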